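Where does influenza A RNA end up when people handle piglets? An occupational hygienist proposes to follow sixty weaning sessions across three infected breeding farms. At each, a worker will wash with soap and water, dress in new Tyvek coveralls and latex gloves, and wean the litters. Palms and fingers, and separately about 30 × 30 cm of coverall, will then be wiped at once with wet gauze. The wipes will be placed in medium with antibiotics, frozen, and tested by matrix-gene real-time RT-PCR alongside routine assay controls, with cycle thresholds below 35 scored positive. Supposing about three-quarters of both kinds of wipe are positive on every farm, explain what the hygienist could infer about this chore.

My first question is whether the RNA could predate the chore, since there is no baseline wipe. But the worker has washed and put on new gloves and coveralls, so prior contamination would have to defeat those steps in most sessions on all three farms. That is implausible beside the obvious source, piglets shedding in nasal secretions while held against the body. Routine negative controls should reveal laboratory contamination on that scale, although they would not cover handling of wipes in the barn.

Next I wonder whether the two wipes are comparable. They differ in area, material and recovery, and those differences do not cancel, so equal positivity need not mean equal loading. Poor recovery or inhibition would mainly hide positives, however, leaving the finding of frequent contamination intact.

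I would infer that weaning on these infected farms commonly deposits influenza A RNA on both the hands, presumably sampled over the gloves, and the coveralls, each in about three-quarters of sessions. Some may come from crates or dust, but that is still acquired during the job. This supports changing gloves and coveralls and washing before moving to other pigs. It identifies a plausible transfer route without demonstrating viable virus, worker infection or onward transmission.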